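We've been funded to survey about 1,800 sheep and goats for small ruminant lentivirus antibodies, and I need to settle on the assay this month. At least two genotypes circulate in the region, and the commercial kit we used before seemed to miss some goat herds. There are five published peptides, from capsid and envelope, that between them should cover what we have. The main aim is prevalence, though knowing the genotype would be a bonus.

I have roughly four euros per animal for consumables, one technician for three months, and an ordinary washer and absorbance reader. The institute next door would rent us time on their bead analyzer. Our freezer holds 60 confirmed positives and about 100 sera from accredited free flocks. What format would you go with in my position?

I'd screen with an indirect ELISA, pooling only the strongly reactive peptides, then retest positives on the genotype-specific peptides separately. One pool means about 45 screening plates in duplicate, which should fit your budget and three months.

Order all five peptides now, biotinylated with a spacer, and use streptavidin-coated plates so that they bind comparably. Start at 1 µg/mL total peptide and serum at 1:100, with protein G-HRP or a conjugate verified for both species. Express results relative to a positive pool on every plate.

Pooling can lose animals that react modestly to just one peptide, probably because fewer antibodies can bind with both arms. This varies between assays, so spend the first three weeks comparing single peptides and candidate pools on your 160 reference sera. Add a weaker peptide only if it gains more positives than it loses at matched specificity, or give it its own well if a genotype depends on it.

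Set each pool's own cutoff by ROC analysis, examining sheep and goats separately. If the old kit selected your 60 positives, they will flatter your sensitivity, so add PCR-confirmed goats from the missed herds. Adjust the final prevalence for sensitivity, specificity and flock clustering.

Beads are better if genotype becomes a main aim or pooling costs sensitivity, since each peptide has its own bead and you get five results per well, but coupling, optimization and rental would squeeze your resources. If the peptides validate poorly, fall back on a commercial kit covering several genotypes, tried on those goat herds first.

Either way, serological typing is most reliable at flock level, so save some blood cells to confirm a few flocks by sequencing.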